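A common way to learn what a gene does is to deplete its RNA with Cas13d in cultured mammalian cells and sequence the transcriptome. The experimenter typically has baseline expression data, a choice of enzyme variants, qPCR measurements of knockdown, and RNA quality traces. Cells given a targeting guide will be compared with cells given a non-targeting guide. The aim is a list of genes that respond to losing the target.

Start from what each sample contains. With a non-targeting guide, Cas13d stays inactive. With a targeting guide, it binds the target, becomes active, and also cuts bystander RNAs. It follows that:

Measured change = response to target loss + effects of bystander cutting.

The control cannot remove the second term, and more replicates only detect it more confidently. That term grows with target abundance, because more target activates more enzyme, and it differs between variants. Against abundant targets, DjCas13d can move hundreds of genes in both directions while rRNA looks intact, whereas hfCas13d usually gives similar knockdown with far fewer changes. CasRx also cuts bystanders strongly. Abundance should therefore decide the enzyme.

1. Look up the target's expression in your cells. Treat the top 5% of transcripts as risky. Even 100 to 200 transcripts per million can be enough, and no safe cutoff is known. For weak or moderate expression, either high-fidelity variant appears acceptable.
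2. For an abundant target, choose hfCas13d, even at a cost of a few points of knockdown. Try other guides if depletion is poor. Lowering DjCas13d is unreliable, since distortion can accompany modest knockdown.
3. Co-express an untargeted fluorescent reporter. At 24 to 48 hours, calculate targeting-guide signal divided by non-targeting-guide signal for each enzyme. A ratio reproducibly below one, or extra bands below 28S rRNA, warns of collateral cleavage. A normal ratio does not prove specificity.
4. Spend scarce libraries on hfCas13d with targeting and non-targeting guides.
5. Check whether reporter or Cas13d transcripts fell in targeted samples. If both enzymes gave similar knockdown, distrust changes unique to DjCas13d.
6. Confirm key hits without Cas13, because extremely abundant targets can cause collateral cutting even with hfCas13d.

This ranking rests on limited transient transfection work, and reports from different labs conflict. Check it with step 3 in your system, especially for viral delivery or tissues.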